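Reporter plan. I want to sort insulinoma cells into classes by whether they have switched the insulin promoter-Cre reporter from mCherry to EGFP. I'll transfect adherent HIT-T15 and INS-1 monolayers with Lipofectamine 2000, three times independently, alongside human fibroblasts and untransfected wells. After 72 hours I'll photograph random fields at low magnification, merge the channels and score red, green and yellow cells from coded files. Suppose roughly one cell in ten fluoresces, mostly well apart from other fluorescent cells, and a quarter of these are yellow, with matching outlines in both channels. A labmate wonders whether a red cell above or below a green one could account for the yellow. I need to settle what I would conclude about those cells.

A low-magnification image does merge light from different depths, so stacked red and green cells could look yellow. Here, though, overlap would have to explain a quarter of all fluorescent cells. The cultures are monolayers, only one cell in ten fluoresces, and those cells are mostly well separated. Even if insulinoma cells pile up locally, two stacked cells would rarely have matching outlines. Overlap could explain an occasional object, but not this population.

Channel bleed-through or autofluorescence would give matching outlines. However, EGFP and mCherry separate well with standard filters, red-only and green-only cells of comparable brightness provide an internal check, and untransfected wells reveal autofluorescence. Neither is a likely explanation.

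Having both proteins in one cell is also expected. Lipofection delivers many plasmid copies, and Cre need not recombine them all. Moreover, mCherry is stable enough to persist for a day or more after its coding sequence has been removed, so it can readily coexist with new EGFP at 72 hours.

The yellow cells should be read as single cells containing both proteins, in which at least some reporter copies have switched. Keep them as a separate scoring class and count them with the green cells as switched, using the fibroblasts to gauge switching outside insulinoma cells. These images cannot distinguish partial recombination from leftover mCherry, and yellow does not by itself indicate a distinct cell type or intermediate insulin expression.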